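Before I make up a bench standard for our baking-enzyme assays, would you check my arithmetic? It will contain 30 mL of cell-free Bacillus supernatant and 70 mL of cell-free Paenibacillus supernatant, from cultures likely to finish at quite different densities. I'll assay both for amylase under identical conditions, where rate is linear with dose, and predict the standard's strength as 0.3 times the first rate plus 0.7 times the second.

Your formula is right. I would object if you were growing the species together and projecting their output from activity per cell, since secreted amylase doesn't track final counts proportionally.

You are pooling finished enzyme solutions, however. Whatever density each culture reaches, its assay already captures the enzyme present, and mixing merely dilutes each contribution by a known fraction before the two add together. Express both rates per millilitre, apply your factors of 0.3 and 0.7, and go ahead with the 100 mL batch.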